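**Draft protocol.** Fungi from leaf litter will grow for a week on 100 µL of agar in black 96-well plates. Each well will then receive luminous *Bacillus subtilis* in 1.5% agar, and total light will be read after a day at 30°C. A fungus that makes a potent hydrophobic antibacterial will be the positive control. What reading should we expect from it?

**Comments.** The draft needs a compound to travel through a solid to every cell being measured. Cells beyond its reach carry on as though resistant, so activity is underestimated. An effective antibiotic can likewise fail against bacteria inside catheter pieces implanted under rodent skin, probably because tissue plugs the tubes and keeps it out.

Your overlay could provide similar shelter. With bacterial producers and a *Staphylococcus aureus* reporter, agar can leave a luminous rim of survivors, apparently because hydrophobic antibiotics spread poorly through it. The reader counts that rim along with the dark centre. I therefore suspect that your control will read well above background, and that useful fungi will be missed.

I would add the reporter in broth, and check that choice for your organisms:

1. Add 100 µL of reporter per well, at 5 × 10⁵ CFU/mL in broth.
2. Run the control fungus and a nonproducer in both formats, and image them. Sheltering should appear as a bright ring over the producer in agar only.
3. Read at 24 and 48 hours.
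4. Since competition can also dim wells, accept only signals at or below the reporter-free blank mean plus four standard deviations.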